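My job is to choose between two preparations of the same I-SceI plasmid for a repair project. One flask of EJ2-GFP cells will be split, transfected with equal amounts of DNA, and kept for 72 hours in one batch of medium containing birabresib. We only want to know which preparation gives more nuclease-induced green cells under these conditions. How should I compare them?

A drug will be acting on the cells that generate my readout, and that can shift a signal independently of the event behind it. The calcium chelator BAPTA-AM, for instance, keeps the marker galectin-8 away from damaged membranes in macrophages, making them look protected. Birabresib can produce GFP in this reporter without a nuclease, which could conceal inhibited repair in a comparison with vehicle.

To reverse my ranking, though, the drug would have to add more background to one side. Both sides have the same cells, medium and exposure. The extra green may well appear, but the preparation that induces more on top of it will still come first, and nobody wants an absolute repair rate.

I will transfect triplicate wells with each preparation, measure the percentage of green cells by flow cytometry, and take whichever is consistently higher.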